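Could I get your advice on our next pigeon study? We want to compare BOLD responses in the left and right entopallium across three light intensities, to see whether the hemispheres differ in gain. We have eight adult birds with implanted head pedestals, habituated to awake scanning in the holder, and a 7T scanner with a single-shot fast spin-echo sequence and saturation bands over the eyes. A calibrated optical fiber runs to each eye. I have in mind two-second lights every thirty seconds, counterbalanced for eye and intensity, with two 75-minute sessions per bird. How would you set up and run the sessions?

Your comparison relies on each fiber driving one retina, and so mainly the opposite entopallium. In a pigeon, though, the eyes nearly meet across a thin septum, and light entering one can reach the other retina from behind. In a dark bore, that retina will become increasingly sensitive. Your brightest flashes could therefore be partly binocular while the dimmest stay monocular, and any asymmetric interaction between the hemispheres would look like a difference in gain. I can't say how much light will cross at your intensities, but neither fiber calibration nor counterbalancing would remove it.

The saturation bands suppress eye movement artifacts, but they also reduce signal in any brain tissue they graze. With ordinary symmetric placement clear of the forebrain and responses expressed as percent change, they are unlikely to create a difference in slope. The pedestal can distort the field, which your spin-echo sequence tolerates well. The bird's state is harder to control. What will an animal used to the holder do through 75 mostly dark minutes with no task? It may sleep, and shuffling conditions would only spread the weakened responses around. The limited experimental evidence so far suggests that pigeons do close their eyes and doze, and that they can drink to stay engaged without spoiling the images. Neither point could be settled from an armchair.

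I would therefore reward every trial. After approved overnight water restriction, present about 0.2 ml at the beak for one second of each light, identically in all six conditions, and return free water afterward. A sensor under the free lower jaw will show whether drinking continues or the bird needs checking. Keep a dim, equal background on both eyes to reduce the contrast of leaked light. Run five shuffled 15-minute blocks per session and compare contralateral intensity slopes within birds, stating that gain was measured with light and water together.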